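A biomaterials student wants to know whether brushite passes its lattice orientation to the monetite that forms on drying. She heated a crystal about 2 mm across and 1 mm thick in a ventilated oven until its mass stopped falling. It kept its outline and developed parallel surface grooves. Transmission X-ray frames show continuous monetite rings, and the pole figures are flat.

Concluding that brushite cannot transmit its orientation would confuse the reaction with the specimen's size. Consider how the rings arise.

Water is released throughout the crystal but leaves only at its surface. For diffusion over a distance L, escape time scales as L²/D, where D is the diffusivity. A hundredfold thicker crystal therefore drains roughly ten thousand times more slowly, however good the ventilation. Retained water can dissolve the parent and deposit randomly oriented product. Transmitted X-rays sample volume, so this interior swamps any aligned skin.

The remedy follows: shorten L before the reaction.

1. Grind unheated crystals to micrometre grains, then heat them uncovered.
2. Calculate conversion as observed mass loss divided by theoretical water loss.
3. Record brief electron diffraction patterns across several grains, indexing them to exclude beam products.
4. Look for single-crystal spots from porous grains that each began as one crystal. These support inherited orientation.

Trapped water is the likely explanation in gypsum, where 1–2 mm is already too large. Brushite needs its own test, ideally a thickness series measured by one technique.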